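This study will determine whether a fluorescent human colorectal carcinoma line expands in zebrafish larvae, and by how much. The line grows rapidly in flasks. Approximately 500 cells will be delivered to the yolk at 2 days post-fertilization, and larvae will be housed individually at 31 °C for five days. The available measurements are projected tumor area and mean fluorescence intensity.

Yolk grafts may increase, plateau, or regress even when the cells grow elsewhere, and a final image alone can conceal temporary expansion. Because findings vary across laboratories, we will first pilot yolk and perivitelline injections at the same temperature, imaging daily. Burden, B, will be area × mean intensity summed over all foci, validated against known cell numbers. If the pilot shows a peak, we will prespecify that day and report B(peak)/B(0) as net growth and B(final)/B(peak) as persistence. Otherwise, we will report B(final)/B(0). Conclusions will be specific to each site.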